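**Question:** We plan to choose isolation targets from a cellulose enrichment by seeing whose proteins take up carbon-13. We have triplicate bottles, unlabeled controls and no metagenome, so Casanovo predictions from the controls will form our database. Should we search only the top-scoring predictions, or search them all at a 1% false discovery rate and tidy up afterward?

**Best answer:** Your choice changes how many candidates contend for something in fixed supply, since each spectrum gets one assignment. Whenever contenders share a limited resource, adding more can push out the useful one. Anchoring several enzymes on yeast fat droplets, for instance, can yield less product than anchoring the best alone, probably because surface runs short.

Your extra contenders are wrong predictions with the same mass as real peptides. Having been fitted to your spectra, they can outscore the truth and beat decoys too. Their label goes to the wrong taxon or none, so you could overlook an organism worth isolating.

Take the first route, because deleting a false winner afterward doesn't restore the peptide it displaced. Pool predictions, keep those above 0.99, and search with cleavage disabled at a 1% false discovery rate. Rerun at several cutoffs, choosing whichever gives the most labeled peptides that recur in two or more samples and match plausible organisms. Strict filtering can free more correct peptides than it discards.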